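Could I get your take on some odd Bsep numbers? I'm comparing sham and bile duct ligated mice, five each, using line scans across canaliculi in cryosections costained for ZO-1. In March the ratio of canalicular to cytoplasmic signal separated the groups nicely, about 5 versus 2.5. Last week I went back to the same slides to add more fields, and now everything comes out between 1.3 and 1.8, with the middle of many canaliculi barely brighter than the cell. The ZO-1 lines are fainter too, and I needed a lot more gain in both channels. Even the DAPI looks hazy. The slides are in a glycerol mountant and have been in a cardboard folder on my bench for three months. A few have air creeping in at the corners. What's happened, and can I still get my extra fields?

Your slides have almost certainly deteriorated. Over three months at room temperature in glycerol, fluorophores fade and antibodies can dissociate and diffuse, while incoming air dries and oxidizes the mountant. Specific signal falls and background rises, pushing every ratio toward 1. The weaker ZO-1 and hazy DAPI point to the whole preparation, so this gives you no reason to doubt the March result.

You can still get extra fields, but from freshly stained sections. Don't pool last week's numbers with March's or apply a correction factor, because the damage is uneven. Remounting may reduce the haze, but neither that nor restaining the old slides will give trustworthy ratios. For a quick confirmation, image a fresh sham section beside an old one at the March settings, which should be in the raw file metadata. If the fresh one also looks dim and hazy, clean the objective and have the facility check laser power and alignment.

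Cut new sections from the blocks, or use unstained spares kept at −80°C, discarding the first few cuts from any dried block face. Stain all ten mice together and collect the full number of fields you want for each, choosing them blind on the ZO-1 channel. Analyze this as a separate run, with one value per mouse. The absolute ratios may differ from March, but the separation should return. This time, seal the coverslips or use a hard-setting antifade, store the slides dark at 4°C, and image within a week or two.

If no tissue remains, measure more canaliculi in the original March images using the same selection rules. You may not even need them: your sample size stays at five mice per group however many fields you add, and a consistent twofold difference may already be enough.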